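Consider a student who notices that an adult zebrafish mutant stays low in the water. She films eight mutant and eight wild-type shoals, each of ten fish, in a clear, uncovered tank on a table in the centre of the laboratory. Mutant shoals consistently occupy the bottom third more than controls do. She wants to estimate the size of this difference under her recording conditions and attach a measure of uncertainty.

An ordinary comparison of two groups answers her question. Depth recordings can mislead when a chamber shelters the fish, because mutants that overreact to exposure may then resemble wild types. Her tank stood open to the room, so no enclosure was present to suppress the response. She can analyse the videos she has.

She should sample frames at regular intervals, count the fish in each third, and average the proportions within each shoal. This gives eight independent bottom-occupancy values per genotype. Individual fish and frames are not replicates, since shoal members influence one another and successive frames are correlated.

The estimate is the mutant mean minus the wild-type mean. Its standard error is √(s₁²/8 + s₂²/8), where s₁ and s₂ are the standard deviations among shoals, and Welch's t procedure supplies a confidence interval.

She can report the result as increased bottom-dwelling in an exposed tank, stating the lighting and water depth. Attributing it to an anxiety-like effect of the gene would call for the usual checks of swimming endurance and an independent allele.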